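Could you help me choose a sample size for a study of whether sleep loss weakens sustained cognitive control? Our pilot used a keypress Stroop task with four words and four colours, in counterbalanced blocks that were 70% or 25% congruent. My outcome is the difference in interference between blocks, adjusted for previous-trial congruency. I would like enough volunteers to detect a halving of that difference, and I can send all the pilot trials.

First, code whether each trial requires the response made when its word last appeared. Words can retrieve that response across several intervening trials, which your adjustment misses. The resulting speed-up could account for your entire outcome, leaving you with a study powered to detect changes in response retrieval.

Work from the complete pilot sequence, searching backwards within volunteer and block regardless of ink colour. Give `match` the value +0.5 for the same response and −0.5 for a different one. Also code congruency as ±0.5 for that occurrence (`last_cong`), the trial just before (`prev_cong`) and the present trial (`cong`). Only then discard first appearances in each block and cases with an error on any of those three trials.

Next, test whether the block difference depends on block position. If so, your counterbalancing lets you analyse first blocks separately.

Fit response times with a multilevel `cong * block_type` model. Keeping the trials constant, try three separate additions: `cong * prev_cong`, `match` and `cong * last_cong`. Note the congruency-by-block estimate and confidence interval for each. The third addition represents retrieved control states and overlaps with `match`, so also fit those two jointly and compare fit after removing each. Expect only partial separation.

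Check the arithmetic as well. The congruent minus incongruent gap in match probability is p − (1 − p)/3, where p is the congruent proportion. Yours are 0.6 and zero, so the interaction should shrink by roughly 0.6 times the matching benefit. Results differ across laboratories, which makes checking your own pilot essential.

Now consider recruitment. If a clear interaction remains, simulate power from that adjusted estimate and its uncertainty, recognising that it could reflect contingency learning or control. If none remains, retrieval suffices. To target control specifically, add diagnostic words that are equally often congruent in both blocks, pilot them, and size the study on those.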